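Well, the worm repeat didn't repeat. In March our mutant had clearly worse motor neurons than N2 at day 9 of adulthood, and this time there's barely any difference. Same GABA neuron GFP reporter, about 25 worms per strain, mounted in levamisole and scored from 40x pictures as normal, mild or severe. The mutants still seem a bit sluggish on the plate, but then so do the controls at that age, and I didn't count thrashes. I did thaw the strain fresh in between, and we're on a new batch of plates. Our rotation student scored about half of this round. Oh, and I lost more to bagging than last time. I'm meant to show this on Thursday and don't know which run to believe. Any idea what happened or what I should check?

Don't pick either run yet. My first suspect is scoring, since a three-level scale shifts easily between people, and you can test that before Thursday.

1. Shuffle and blind the images from both runs, then have you and the student each score them all, ideally counting cord gaps and broken commissures too. If the runs now agree, it was scoring. Check whether the student originally had more of one strain.
2. Tally bagging by strain and run. Losing the sickest mutants leaves healthy survivors and could erase a real difference.
3. See which strain moved. Worse controls suggest plates, food or temperature, while healthier mutants suggest selective loss or the stock.
4. Genotype the thawed strain, plus the March stock if you still have it. Allow at least three well-fed generations after thawing.

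The sluggishness doesn't help at that age, and 25 worms per strain can give quite different results by chance.

On Thursday, show both runs separately with the blind scores and losses, and call the phenotype unconfirmed if they still disagree. Then aim for three independent cohorts with 40 to 50 scored per strain, starting with at least twice that many on one plate batch. Count thrashes and add day 5, before losses mount. If bagging stays heavy, use FUdR for both strains, bearing in mind that it can alter aging phenotypes.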